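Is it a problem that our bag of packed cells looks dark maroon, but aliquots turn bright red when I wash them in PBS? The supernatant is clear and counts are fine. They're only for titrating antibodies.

No, that's normal, and the cells are fine for titrating antibodies. Packed cells in a bag are partly deoxygenated and very concentrated, so they look dark maroon. Washing them in PBS that has been exposed to air oxygenates the haemoglobin and turns it bright red. Your clear supernatant and good counts also indicate that the cells are intact.

Go ahead with the titration, using the same cell number and staining volume you'll use in the real assay. For flow, about a million cells in 100 µl with six to eight twofold antibody dilutions is a reasonable start. Antibodies against abundant antigens such as CD235a can agglutinate red cells, so extend that series well below the suggested concentration and check your singlet gate.

Keep the bag at 2 to 6 °C, sample it aseptically and wash only what you need that day.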